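When you remake a yeast deletion-library hit to confirm an ER-phagy defect, you usually expect it to survive the assay as well as the library strain does. With end3Δ, it does not. After 16 h in rapamycin, fresh knockouts look much more damaged than the library strain, and dead cells prevent analysis. Without rapamycin, fresh knockouts are temperature sensitive for growth, while the library strain is resistant. The evidence is unquantified images and growth comparisons with one library strain.

Strain background does not explain this, because remakes are sick in both the library's BY parent and the NY background. The likely reason is a suppressor acquired during passaging, although an incorrect library strain would also fit. The mismatch holds for END3 in these S288c-derived backgrounds. Whether it extends to other genes, library copies, backgrounds or starvation isn't established, so pilot any hit that is healthier than its biology predicts.

Other severe actin-patch defects also leave cells too sick for prolonged rapamycin assays, though the evidence is anecdotal. These include myo3Δ myo5Δ, End3/Pan1 depletion and Arp2/3 inhibition with CK-666. Check survival before building degron strains.

1. Confirm by PCR that the library strain lacks the gene, and discard it if the gene remains.
2. Compare its high-temperature growth with that of the parent and two fresh knockouts. If both remakes are sensitive and the library strain is resistant, you have flagged an unrepresentative strain. Plan from the remakes, whatever the cause.
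3. Count dead cells after 3 and 16 h in 200 ng/mL rapamycin.
4. If the remakes die, use acute loss of function and an early readout. Pretreat for 90 min with 250 μM auxin (IAA) for degron strains, or 250 μM CK-666 for Arp2/3. Add rapamycin and score Atg40-Atg11 colocalization at 3 h. Include vehicle, pre-rapamycin and IAA-treated wild-type controls.

Rapamycin raises colocalization in vehicle controls. CK-666 strongly inhibits that rise, and depleting End3 and Pan1 together prevents it. Your assay is working if the controls show the rise and the treated cells are still alive. It reports an early step, so a normal result does not exclude a later block in ER degradation.

For degradation, use milder mutants in the ER-endocytic contact site, where the usual 16 h assay is still right. The myo5Δ, scs2Δ scs22Δ and osh2Δ osh3Δ strains remain assayable. Vacuolar delivery and cleavage of GFP-tagged ER markers fall while bulk autophagy stays intact, which implicates the pathway without testing END3 itself. Avoid substituting rvs167Δ, which blocks endocytosis but not ER-phagy.

If your fresh knockouts survive 16 h, keep the standard assay. If they die, move to acute depletion and the 3 h readout.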